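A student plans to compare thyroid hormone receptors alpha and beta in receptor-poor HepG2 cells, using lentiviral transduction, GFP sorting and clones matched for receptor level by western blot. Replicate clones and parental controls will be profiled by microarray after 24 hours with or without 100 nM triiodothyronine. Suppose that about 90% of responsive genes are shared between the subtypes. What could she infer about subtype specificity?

The obvious reading is that the two subtypes regulate largely the same genes. Overexpression could qualify this, because abundant receptor can fill weak binding sites and blur differences in affinity. Matching the clones prevents one subtype from having a dose advantage, but does not establish tissue-like levels. However, extra receptor would not readily supply a missing ability to regulate a gene, and the subtypes' very similar DNA-binding domains make broad overlap expected anyway. The reading therefore holds as a statement of capability: in HepG2 at saturating hormone, both can drive nearly the same programme. The remaining 10% are only candidates for specificity, and preferences at native levels remain untested.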